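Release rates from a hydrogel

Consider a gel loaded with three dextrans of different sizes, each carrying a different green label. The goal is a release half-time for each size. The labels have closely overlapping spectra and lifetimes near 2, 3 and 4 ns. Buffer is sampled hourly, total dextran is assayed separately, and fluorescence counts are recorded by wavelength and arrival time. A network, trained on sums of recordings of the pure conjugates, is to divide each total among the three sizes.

The half-times can be no better than the fractions, and these depend heavily on how the counts are scaled. Bring every wavelength's decay to the same height and leave out the dim wavelengths.

The customary division of a matrix by its largest entry retains small spectral differences, which a network can readily learn. Real mixtures may not reproduce them, and the mismatch is interpreted as composition. A minor dextran can then be reported as absent, creating an apparent lag in its release. Held-out synthetic examples give no warning because they share the training spectra.

1. Measure replicates of each conjugate in the release buffer at matched exposure.
2. Remove background and start each decay at its peak. A 10 ns window with 100 ps and 1 nm bins suits these lifetimes.
3. Divide the references by concentration to obtain P_k, using the same units as the total assay.
4. Generate M = Σ f_k P_k over the full composition range, varying the replicates. Do this before normalizing, so that f_k remains a concentration fraction.
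5. Exclude weak channels, whose noise would be inflated. Set a single mask by finding where replicate lifetime fits become erratic.
6. Calculate X(λ,t) = M(λ,t)/A(λ), where A is a smooth polynomial through that matrix's channel maxima.
7. Flatten X and train. Give the hourly samples the same cropping, mask and normalization.
8. Multiply each predicted fraction by the assayed total, convert to cumulative amount while allowing for withdrawn buffer, and find when each curve reaches half its plateau.

This preprocessing is a starting default with a small evidence base. Before quoting half-times, pipette known mixtures resembling early and late samples, and compare both normalizations on them. Brightness-corrected lifetime phasors offer a further check.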